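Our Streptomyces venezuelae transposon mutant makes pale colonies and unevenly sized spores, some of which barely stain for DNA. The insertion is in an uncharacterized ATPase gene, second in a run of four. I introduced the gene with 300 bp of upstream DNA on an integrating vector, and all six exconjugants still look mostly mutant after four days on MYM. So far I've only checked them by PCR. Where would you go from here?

My best bet is polarity: the insertion probably silences genes three and four. Your construct may also lack a promoter, since the operon's probably lies ahead of gene one.

I'd introduce the whole operon with its native promoter, alongside constructs driving the ATPase alone or just the downstream pair from that promoter. Include empty vector, since integration itself can affect sporulation. Rescue by the ATPase implicates your original construct, rescue by the pair means polarity, and needing everything suggests both losses matter. Meanwhile, RT-qPCR on the downstream genes in sporulating cultures quickly tests polarity.

If nothing rescues, sequence the genome for a second mutation and make an in-frame deletion in wild type. Score spore lengths and DAPI staining, because colony colour can hide partial rescue.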